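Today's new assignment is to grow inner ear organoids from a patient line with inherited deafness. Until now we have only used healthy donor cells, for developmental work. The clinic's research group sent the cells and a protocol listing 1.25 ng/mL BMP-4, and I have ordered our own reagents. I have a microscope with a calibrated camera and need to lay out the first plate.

Their concentration belongs to their BMP-4, and mine could reportedly need up to sixteen times more. I'll span 0 to 20 ng/mL and measure the day 3 outer epithelium, taking three readings on about ten aggregates per dose. Ordinarily I would pick the mean closest to 36 µm, with an SD of about 6. However, labs report mixed success with that target, and it is untested in disease lines. I'll therefore keep several doses until day 21, stain for otic vesicles, and make the best dose's day 3 thickness my target.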